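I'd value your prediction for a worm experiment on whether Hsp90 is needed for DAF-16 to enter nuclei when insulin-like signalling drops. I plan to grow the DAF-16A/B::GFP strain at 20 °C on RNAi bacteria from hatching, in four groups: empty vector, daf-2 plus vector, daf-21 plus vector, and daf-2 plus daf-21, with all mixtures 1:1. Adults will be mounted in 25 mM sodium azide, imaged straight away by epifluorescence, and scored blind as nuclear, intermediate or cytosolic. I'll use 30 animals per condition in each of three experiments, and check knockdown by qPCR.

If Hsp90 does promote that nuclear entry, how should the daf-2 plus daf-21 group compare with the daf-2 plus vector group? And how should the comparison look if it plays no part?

I start with what the two key groups share. Both receive half-strength daf-2 bacteria, so simple dilution cannot explain a difference between them. A second double-stranded RNA could still compete for the silencing machinery, but it would have to weaken daf-2 knockdown appreciably to mimic a block in nuclear entry. The planned qPCR should reveal that, provided I compare daf-2 transcript in these two groups directly.

Next I wonder about depleting an essential chaperone from hatching. Could the adults be so abnormal that localisation changes for developmental reasons? Feeding RNAi is partial, diluted here and slow to take hold, so I expect animals to reach adulthood, though perhaps smaller or sterile. To fake a requirement for Hsp90, those defects would have to keep DAF-16 out of nuclei, whereas stress and germline loss generally push it in. They might blunt a real effect, and the daf-21 plus vector group would show any substantial shift of that kind. I don't see the timing overturning the comparison.

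Azide and time under a coverslip can also drive DAF-16 into nuclei. With immediate imaging and the same handling throughout, I expect little of this, and cytosolic signal in the empty-vector animals would confirm it.

If Hsp90 promotes entry, I therefore expect daf-2 plus vector to give many nuclear or intermediate animals, and daf-2 plus daf-21 to give clearly fewer, shifting towards the cytosolic pattern of empty vector. The shift will probably be incomplete because the knockdown is partial. If Hsp90 plays no part, the two daf-2 groups should show similar nuclear enrichment, with the double knockdown perhaps slightly higher from stress. The design can distinguish these outcomes, although a reduction would not show that Hsp90 acts on DAF-16 directly.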